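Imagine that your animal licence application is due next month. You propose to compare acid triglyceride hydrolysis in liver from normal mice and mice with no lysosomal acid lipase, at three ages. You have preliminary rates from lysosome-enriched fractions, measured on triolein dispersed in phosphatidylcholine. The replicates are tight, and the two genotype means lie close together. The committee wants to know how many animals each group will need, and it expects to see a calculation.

You all know the rule for 80% power: n is about 16(SD/Δ)² + 1 per group. Put in a tiny difference Δ and you will be requesting hundreds of mice. But Δ depends on how you presented the fat. This enzyme is sluggish unless the droplets carry negatively charged phospholipid. Other liver acid lipases have no such need, so on phosphatidylcholine alone a knockout can keep essentially the whole wild-type rate. Save that emulsion for studying them.

Before calculating anything, reassay your fractions on 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol, three to one by moles, and 17 µM bis(monoacylglycero)phosphate, at pH 4.5. Run the original emulsion alongside, and test both with and without 20 µM Lalistat 2. The activity that this inhibitor removes is your estimate of lysosomal acid lipase.

The genotypes should now move apart. How far is uncertain, because the evidence is narrow, so pilot each age. Then take Δ and the standard deviation from the emulsion you will actually use, and give the committee that number.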